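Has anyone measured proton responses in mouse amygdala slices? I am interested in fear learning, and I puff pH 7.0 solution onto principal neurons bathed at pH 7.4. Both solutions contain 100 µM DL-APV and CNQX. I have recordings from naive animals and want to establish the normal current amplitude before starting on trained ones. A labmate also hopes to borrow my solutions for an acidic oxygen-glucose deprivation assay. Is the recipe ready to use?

The most useful change is to buy pure D-APV, also called D-AP5. People treat the racemate as the same drug at half strength, but its L-isomer potentiates ASIC1a, an acid-sensing channel abundant in the amygdala. Glutamate, aspartate, NMDA and AMPA do likewise. Your "normal" amplitude could thus include a drug effect.

The effect matters because pH 7.0 lies at the foot of a steep activation curve, I/Imax = 1/[1 + 10^(n(pH − pH50))]. With an illustrative Hill coefficient of n = 3, moving the half-activation point, pH50, from 6.7 to 6.8 gives nearly twice the current.

I would proceed in this order.

1. Make both bath and puff solutions with 50 µM D-AP5 and 10 µM NBQX, plus 10 µM LY341495 if you need metabotropic blockade. Skip CGS19755, since it also interferes with glutamate's enhancement of ASIC1a.
2. Titrate last, keeping each solution within 0.02 pH units across conditions.
3. Check CNQX or any other blocker before relying on it. Ideally, take cells with ASIC1a but no glutamate receptors, and deliver pH 7.4 to 7.0 steps over a minute apart, with glutamate present and absent. A saturating step to pH 6.0 would miss the effect.
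4. Verify that your response vanishes with an ASIC blocker or in knockout tissue.
5. Compare the individual isomers before reusing your old recordings. The evidence base is small, and 100 µM racemate should not be presumed harmless.

Your labmate needs more than the new recipe. During deprivation, that cocktail can itself raise extracellular glutamate severalfold and increase ASIC-dependent death. They should measure glutamate and compare vehicle with D-AP5, each with and without 100 ng/mL psalmotoxin-1 to inhibit ASIC1a. Protection revealed only by that inhibition suggests that NMDA receptors were contributing all along.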